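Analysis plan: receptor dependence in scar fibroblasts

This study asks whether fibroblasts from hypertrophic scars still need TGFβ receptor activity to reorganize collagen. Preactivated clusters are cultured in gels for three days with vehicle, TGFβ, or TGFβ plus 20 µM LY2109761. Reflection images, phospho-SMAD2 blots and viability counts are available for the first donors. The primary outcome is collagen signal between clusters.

Labeling residual remodeling "receptor independent" could misclassify a drug effect. At 20 µM, LY2109761 can itself induce remodeling through MEK–ERK, despite silent SMAD and normal viability.

Because the turning point is uncertain in scar cells, we will first test 0.25, 0.74, 2.2, 6.7 and 20 µM, each with and without TGFβ, in matched DMSO. We will inspect remodeling for a rebound before fitting any curve. Inhibitor-only signal above vehicle will indicate drug stimulation. Receptor dependence will be judged at the lowest nontoxic dose that silences SMAD and suppresses remodeling without raising phospho-ERK.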